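A hasty reader would dismiss a proton current that reverses direction at the wrong voltage. In small suppressor cells from mouse tumours, however, real currents are so weak that electrical leak drags the apparent reversal toward zero. Their responses to pH and a known blocker are better evidence of identity.

The same reader would discard root DNA with poor ultraviolet purity ratios. Yet extracts made with an inhibitor-removing kit can amplify despite those ratios, as a trial PCR reveals. In each case, failing a conventional requirement is mistaken for having nothing to offer.

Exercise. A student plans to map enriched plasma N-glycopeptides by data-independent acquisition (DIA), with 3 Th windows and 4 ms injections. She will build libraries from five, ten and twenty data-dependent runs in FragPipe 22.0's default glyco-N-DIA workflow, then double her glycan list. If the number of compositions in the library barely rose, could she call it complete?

Solution. Every enlargement passes through the same final gate. When a gate always refuses one class, the count levels off as the eligible cases run out, however many others remain.

Her equivalent of the expected voltage or purity ratio is an identifier in UniMod, a modification database. Glycans lacking one are the valid recordings and usable extracts: the workflow identifies them but omits them from the library. She could declare completeness while missing almost half her identifications.

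More runs and glycans cannot cure that omission. Unlike the currents and extracts, though, her rejects can be exposed without bench work. She should divide unique peptide-glycan pairs exported by pairs identified, for each composition, and look up the zeros in the builder's UniMod table. For depth, she should search the DIA spectra directly in Byonic, taking precursors from MS1. DIA-Umpire recovers only about a quarter as much, and treating DIA as data-dependent in MSFragger barely works. Because Byonic's error control applies to peptides, she should inspect the glycan evidence for important hits.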